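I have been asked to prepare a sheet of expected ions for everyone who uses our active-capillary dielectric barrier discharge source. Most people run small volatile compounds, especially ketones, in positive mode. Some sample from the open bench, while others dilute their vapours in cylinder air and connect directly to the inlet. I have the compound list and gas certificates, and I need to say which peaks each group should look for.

This needs two columns, because water changes the reagent ion. Bench air should usually give MH⁺. For cylinder air with a few ppm of water, I am tempted to list NO⁺ adducts, but proton transfer can persist through m/z 29, probably N₂H⁺.

Subtracting the proton affinity of N₂, 494 kJ/mol, from a small ketone's 810–840 leaves roughly 320–350 kJ/mol. That can destroy nearly all the MH⁺ with no collision energy applied. My dry column should therefore list its collision-induced fragments, such as 45 for straight-chain C5–C7 methyl ketones.

I will tell users to scan a blank from m/z 10, reading 29, 30 and 32 as dry and 37 and 55 as humid. Anyone needing molecular masses should bubble about three quarters of the flow through pure water, wait at least eight minutes and keep humidity steady.

Evidence beyond a few ketones and acids is lacking, so I will check each entry by comparing its dry scan with humid-generated MH⁺ fragmented near 20 V in argon.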